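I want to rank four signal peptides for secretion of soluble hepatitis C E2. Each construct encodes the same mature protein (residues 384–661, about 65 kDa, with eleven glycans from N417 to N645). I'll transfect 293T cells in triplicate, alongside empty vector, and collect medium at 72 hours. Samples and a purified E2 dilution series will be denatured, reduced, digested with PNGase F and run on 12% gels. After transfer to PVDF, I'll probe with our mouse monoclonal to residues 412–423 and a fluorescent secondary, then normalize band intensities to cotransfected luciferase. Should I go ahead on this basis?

Since all four constructs should yield the same mature protein, the antibody ought to treat them alike, and collapsing the glycan smear to a band near 31 kDa should help quantification on a 12% gel. The dilution series will show whether I am in the linear range. Luciferase handles transfection differences, and any effect of the signal peptide on translation is part of the yield I want to rank.

The digestion needs more thought, though. Using PNGase F before a blot is harmless when the epitope is left chemically unchanged, but the enzyme converts each glycosylated asparagine to aspartate. My antibody recognizes residues 412–423, which include the glycosylation sites N417 and N423. I would be putting up to two new negative charges into a twelve-residue target. If the antibody was raised against the ordinary peptide or glycosylated E2, it may bind that product poorly. I cannot be sure, since its key contacts may lie on other residues.

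A modest, uniform loss would affect the standard too and leave the ranking intact. A severe loss could give me blank lanes, or leave me detecting mainly the minority of molecules that were never glycosylated at those sites. That fraction could vary with signal peptide, producing a believable but wrong order. Empty vector would not reveal this.

Before digesting any samples, I'll blot matched dilutions of purified E2, treated and mock-treated with PNGase F, and compare integrated signals with this antibody. If the digested protein shifts fully and keeps a comparable or stronger signal, I'll proceed as planned. If its signal drops substantially, I'll omit PNGase F and quantify the whole glycosylated band against undigested standard.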